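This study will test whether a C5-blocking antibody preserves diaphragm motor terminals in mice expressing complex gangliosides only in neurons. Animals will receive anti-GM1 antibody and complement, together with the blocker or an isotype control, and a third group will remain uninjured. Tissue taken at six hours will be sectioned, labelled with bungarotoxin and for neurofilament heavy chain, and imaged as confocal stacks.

The primary outcome will be the percentage of terminals with normal, continuous branching. Neurofilament can fragment without disappearing at this time, so intensity and occupancy may count damaged terminals as preserved and will be secondary.

A blinded reader will select at least 100 endplates per mouse on bungarotoxin alone and classify them through the stack, using criteria fixed on pilot tissue. Disconnected pieces will count as injury, however extensive. We will compare 100 × normal / (normal + fragmented + absent) between groups, with mice as replicates, and tabulate every category.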